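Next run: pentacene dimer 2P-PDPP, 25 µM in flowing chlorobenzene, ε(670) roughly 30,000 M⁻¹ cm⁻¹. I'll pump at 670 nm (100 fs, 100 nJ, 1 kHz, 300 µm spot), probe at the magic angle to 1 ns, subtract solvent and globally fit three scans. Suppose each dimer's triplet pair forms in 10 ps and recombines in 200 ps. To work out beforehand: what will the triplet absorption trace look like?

The obvious expectation is a sequential rise and decay, with the triplet-pair population following 1.05 × [exp(−t/200 ps) − exp(−t/10 ps)] per initially excited dimer.

A strong pump could distort this by exciting a dimer twice or letting excited molecules annihilate. Each pulse carries about 3.4 × 10¹¹ photons over 7 × 10⁻⁴ cm², or roughly 5 × 10¹⁴ photons/cm². The extinction coefficient corresponds to a cross-section of about 1.1 × 10⁻¹⁶ cm², so around 5% of dimers are excited. Only about 3% of those would absorb a second photon, assuming a similar cross-section, which is too few to reshape the trace. At roughly 1.4 GW/cm², simultaneous two-photon absorption is negligible beside resonant absorption. At 25 µM, dimers are about 40 nm apart and diffuse only a nanometre or two in 1 ns, so they cannot meet to annihilate. Nothing carries over the millisecond between pulses, and magic-angle probing removes rotational contributions.

The simple picture holds. The triplet absorption will rise with a 10 ps time constant and peak near 32 ps, when about 85% of the initially excited dimers hold a triplet pair. It will then decay with a 200 ps time constant, to about 45% of its peak at 200 ps, 10% at 500 ps and under 1% at 1 ns. The global fit should return both time constants with no long-lived plateau.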